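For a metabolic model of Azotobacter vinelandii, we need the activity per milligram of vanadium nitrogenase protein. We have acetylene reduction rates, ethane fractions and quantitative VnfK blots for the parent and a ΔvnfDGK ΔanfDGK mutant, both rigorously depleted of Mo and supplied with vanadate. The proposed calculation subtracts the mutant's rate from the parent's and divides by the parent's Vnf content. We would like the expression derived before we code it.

Each rate sums contributions from the proteins present. Neglecting Anf, parent = Vnf + Nif(parent) + background, while mutant = Nif(mutant) + background. Subtraction isolates Vnf only if the Nif terms match.

However, the mutant accumulates extra NifDK, plausibly carrying FeV-co, and can equal the parent's rate. The difference can therefore approach zero despite active Vnf. Ethane cannot separate the terms, since both strains can give about 0.6%.

Instead, assay a ΔnifDK strain, subtract cell-free background and divide by its own Vnf content, checking that Anf is absent. FeV-co loading remains unproven without vanadium-free controls and purified NifDK.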